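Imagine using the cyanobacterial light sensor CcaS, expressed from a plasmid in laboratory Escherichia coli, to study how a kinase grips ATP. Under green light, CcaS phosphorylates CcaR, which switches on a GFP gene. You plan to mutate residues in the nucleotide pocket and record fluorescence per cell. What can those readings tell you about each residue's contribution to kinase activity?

The natural first move is to treat mutant fluorescence divided by wild-type fluorescence as relative activity. Consider how the signal arises, however. In a simple model, phosphate supply is aR, where a is activity per receptor and R is receptor abundance. A promoter has a maximum output, so background-corrected fluorescence is

F = Fmax × aR / (K + aR),

where K is the supply giving half-maximal output. When aR greatly exceeds K, F is nearly Fmax and says little about a.

Such saturation is the likely, though unconfirmed, reason that some plasmid-expressed Vibrio harveyi CqsS mutants give full reporter responses despite faint autophosphorylation bands. For CcaS it is only a possibility.

The equation suggests lowering R, a prediction that still needs testing. Compare wild type, a known weak mutant and an inactive mutant at several expression levels, and screen wherever the first two separate.

Above all, bypass the promoter. Incubate equal amounts of purified proteins with [γ-32P]ATP under identical illumination and compare gel bands. Call normally fluorescent but weakly labeled mutants "impaired in vitro," and require this assay before dismissing any residue.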